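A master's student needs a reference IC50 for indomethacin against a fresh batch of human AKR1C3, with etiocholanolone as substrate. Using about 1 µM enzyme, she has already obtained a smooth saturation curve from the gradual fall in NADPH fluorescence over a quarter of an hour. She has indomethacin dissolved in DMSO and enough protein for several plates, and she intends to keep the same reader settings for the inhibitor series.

**1. Does her saturation curve show that the readout will work for inhibition?**

No. Turnover is slow, and subsaturating substrate plus inhibitor will flatten the traces further while indomethacin dims the fluorescence. Wells without enzyme can then lose signal faster than complete reactions. Subtracting them can give activities below zero or far above 100%. An NADPH calibration for each dose cannot change a rate's sign, and extra enzyme offers little room because 1 µM already approaches the expected low-micromolar IC50.

**2. What should she do?**

She should stop the reactions and quantify the product, which has essentially no background.

- Confirm that 5β-androstane-3α,17β-diol is the sole product, and run a pilot time course to establish linearity.
- Prepare triplicates at pH 7.4 with 1 µM enzyme, 12 µM NADPH and 0.1–100 µM indomethacin. Include DMSO-matched uninhibited controls and enzyme-free blanks containing inhibitor.
- Prewarm for three minutes at 37 °C and start with 7 µM substrate.
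- After about 1000 seconds, timed identically throughout, add 200 µL cold acetonitrile. Store at −20 °C if necessary.
- Add methyltestosterone as internal standard and centrifuge. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
- Dry the extract and heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
- Run GC-MS on a nonpolar column, verifying that substrate and product separate. Calibrate product/internal-standard area ratios against authentic diol with 1/x weighting, requiring a signal-to-noise ratio of at least 10.

**3. How does she obtain and check the IC50?**

After confirming that blanks lack product, she calculates v = [product]/time and activity = 100 × v/v₀, where v₀ is the uninhibited rate. She fits activity = 100/[1 + ([I]/IC50)^h], with slope factor h. Evidence is limited to this combination, and more elaborate optical corrections remain unassessed. Recording fluorescence before stopping the wells lets her compare both readouts directly.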